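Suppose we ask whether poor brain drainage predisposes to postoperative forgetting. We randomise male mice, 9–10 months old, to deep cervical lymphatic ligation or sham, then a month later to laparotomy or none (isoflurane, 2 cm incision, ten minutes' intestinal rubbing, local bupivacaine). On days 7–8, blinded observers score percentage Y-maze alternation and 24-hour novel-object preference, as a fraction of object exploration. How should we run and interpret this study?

Follow one mouse through the operation. He clears isoflurane within minutes, loses bupivacaine cover within hours, and is sore and subdued for roughly two or three days. He needs warmth and continued analgesia, matched across groups. By day 7 he should be walking and eating normally, and his neck has had five weeks to heal.

Could lingering reluctance to explore pass for forgetting? Both your scores are ratios, so a mouse making a fifth fewer arm entries can alternate just as well. He would have to make very few choices, or barely inspect the objects during familiarisation, to distort them seriously. That is plausible on day 1 but unlikely a week after this operation.

Run the four groups as planned. Habituate him beforehand, let him settle after transport, run the Y-maze before object familiarisation on day 7, and test recognition on day 8. Record entries and exploration time, preset minimums such as ten entries and twenty seconds, and confirm reduced drainage with a terminal tracer. Then test the ligation-by-laparotomy interaction. A larger postoperative drop in ligated mice supports predisposition, while equal drops suggest that surgery acts independently of drainage. With adequate exploration, you can read the deficits as impaired spatial working memory and recognition memory.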